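Dear student,

You might assume that two soils at half their water holding capacity are equally moist to an earthworm. They need not be. That rule suits artificial soil, but the fine pores of natural soils grip water more tightly, and can leave the worms far too dry.

Marble burying misleads similarly. Ordinary laboratory mice bury plenty, so a calming drug has room to reduce the count. Mothers with their pups bury almost none, and the test cannot show a decrease. In both cases, a setting keeps the habits of the subjects it was made for.

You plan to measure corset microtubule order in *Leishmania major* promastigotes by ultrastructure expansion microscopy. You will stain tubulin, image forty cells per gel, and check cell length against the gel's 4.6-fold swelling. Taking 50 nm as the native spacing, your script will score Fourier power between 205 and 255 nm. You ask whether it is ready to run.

Not yet. The gel is your artificial soil or ordinary mouse, and the corset is the newcomer expected to conform. I suspect your window is too low, because expanded *Leishmania* corsets show periods of about 310–470 nm. Orderly cells would then score as disordered.

Your length check cannot settle this. In *Trypanosoma brucei*, gel, cell length and round axonemes all indicate about 4.7-fold, yet the corset repeats at about 300 nm, apparently sixfold, probably because of its composition. So measure your own. Search ten flat patches from about 185 to 460 nm, extending upward if the peak nears that edge. Check that the strongest band reconstructs the stripes, and only then set a window covering your patches.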